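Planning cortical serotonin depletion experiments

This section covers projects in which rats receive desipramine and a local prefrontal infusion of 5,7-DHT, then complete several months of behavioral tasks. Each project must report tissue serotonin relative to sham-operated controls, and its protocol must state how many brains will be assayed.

1. Schedule decisive tasks early, because orbitofrontal depletion of roughly 80% at three weeks can disappear by about three months. Medial prefrontal depletion only partly reverses.
2. Collect separate, identically lesioned rats and shams as those tasks start, to capture the relevant deficit.
3. Allocate 16 × (SD/deficit)² + 1 to each of these groups, which gives 80% power at two-sided alpha 0.05.
4. Expect sham-like orbitofrontal values at the end and exclude no rat for them, since successful lesions recover.
5. Pilot new doses or strains, because evidence on timing is sparse.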